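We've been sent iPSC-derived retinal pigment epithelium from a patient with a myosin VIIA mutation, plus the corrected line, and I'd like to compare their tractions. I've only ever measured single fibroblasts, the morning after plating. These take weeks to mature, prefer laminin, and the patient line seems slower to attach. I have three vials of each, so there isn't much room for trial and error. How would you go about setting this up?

I'd mature both lines on plastic or Transwells, then replate onto gels, since gel coatings may not last for weeks.

- Thaw one vial each and bank extras if possible. Pilot both on laminin-coupled gels of about 5 to 10 kPa.
- Seed around 150,000 cells/cm², allowing both 48 hours to attach. Adjust seeding to match final density, or poor attachment could masquerade as a traction phenotype.
- Measure sister gels one, two and four weeks after confluence, checking ZO-1 and pigmentation, because replating sets maturation back. Use fully closed fields and limit your conclusion to those, since in some epithelia traction falls enough at closure to change which group pulls harder.
- Use unconstrained analysis and report RMS traction, taking references after SDS. Check early that pigment doesn't obscure your beads.

If sheets peel, try patterned islands and an earlier endpoint. Save the remaining vials for independent repeats, running both lines together.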